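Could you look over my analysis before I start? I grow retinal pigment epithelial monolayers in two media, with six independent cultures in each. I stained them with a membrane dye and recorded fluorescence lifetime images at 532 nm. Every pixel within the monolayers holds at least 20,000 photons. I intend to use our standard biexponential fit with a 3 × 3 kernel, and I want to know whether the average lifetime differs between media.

Your standard fit suits these data. Kernel fitting becomes a concern in dim recordings, such as those from living eyes, where it can give shorter lifetimes than fitting each cell's summed photons, possibly because the slow tail is barely sampled. Your kernels contain at least 180,000 photons, so that shortage is absent. The approaches converge with ample light, and segmenting cells would add little to a culture average.

Go ahead with the 3 × 3 fits, using the same instrument response, estimator, and fit window for both media. Inspect the residuals as usual, then calculate τm = a₁τ₁ + a₂τ₂, where the amplitudes add to one. Average over the monolayer in each field and then over fields in each culture. Compare the six values per medium and give the difference with a confidence interval.

Experience with count-related bias differs among labs. You can confirm your margin by refitting one field with a random half of its photons, which should leave its mean essentially unchanged.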